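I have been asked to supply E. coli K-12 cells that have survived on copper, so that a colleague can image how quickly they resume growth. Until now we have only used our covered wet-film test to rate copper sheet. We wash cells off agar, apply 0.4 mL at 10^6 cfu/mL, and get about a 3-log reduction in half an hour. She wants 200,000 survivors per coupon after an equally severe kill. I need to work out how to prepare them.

Above all, I must keep growing the cells on agar. A flask would supply more, but liquid-grown cells are harder to kill. I will harvest extra plates into 1/500 nutrient broth and leave the contact time alone.

Then I can concentrate them. Balancing copper release against cellular binding would suggest that crowding ruins the kill, yet on the metal the reduction seems roughly steady from 10^5 to 10^9 cfu/mL. Continuing ion release and contact killing might explain that, though this is untested.

Survivors equal density × volume × 10^(−R), where R = log10(control count / copper count). I therefore need 200,000 / (0.4 × 0.001), or 5 × 10^8 cfu/mL.

The evidence is thin and other labs' results are mixed, so I will first run three densities together from three independent cultures, with equally timed inert controls. I will regress R on log10 density and see whether the slope's confidence interval excludes a shift she would care about. My report will list the raised inoculum as a modification.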